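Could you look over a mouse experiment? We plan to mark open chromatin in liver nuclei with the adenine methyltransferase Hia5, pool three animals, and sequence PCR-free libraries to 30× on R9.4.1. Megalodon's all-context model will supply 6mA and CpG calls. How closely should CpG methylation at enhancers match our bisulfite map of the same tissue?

Low coverage is the usual worry in such comparisons, but 30× is enough for good agreement.

I would look instead at the two marks sharing one stretch of DNA. When an added label changes the signal used to read something else, software can misread the mixture, probably because it has not learned those patterns. On heavily adenine-labelled DNA, this Megalodon model loses much of its CpG accuracy. Your open enhancers will collect the most 6mA, so I suspect they will match worse than the genome overall, in a direction I can't predict. You could mistake that disagreement for biology.

Use Nanopolish or nanoHiMe for CpGs, since these hidden Markov model callers tolerate 6mA, and score the adenine label separately in roughly 50-bp windows. As the evidence doesn't come from mouse liver, compare with your bisulfite map separately inside and outside labelled regions, examining mean signed differences as well as correlations. If the calls are sound, labelled regions should agree about as well as the rest.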